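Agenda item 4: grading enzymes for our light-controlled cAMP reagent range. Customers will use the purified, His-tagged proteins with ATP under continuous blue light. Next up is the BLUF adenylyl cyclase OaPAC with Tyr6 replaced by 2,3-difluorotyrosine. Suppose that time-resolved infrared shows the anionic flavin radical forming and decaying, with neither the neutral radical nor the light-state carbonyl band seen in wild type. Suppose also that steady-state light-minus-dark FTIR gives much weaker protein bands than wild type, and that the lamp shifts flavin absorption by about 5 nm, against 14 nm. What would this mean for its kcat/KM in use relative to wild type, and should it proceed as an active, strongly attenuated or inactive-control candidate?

We are comparing very different clocks here. The radicals live for picoseconds to nanoseconds, the signalling state lasts seconds, and customers will illuminate for minutes. With an extinction coefficient near 11,000 per molar per centimetre, 20 mW per square centimetre of blue light excites each flavin about twice a second. A productive yield of a few percent, easily lost in transient infrared noise, could therefore maintain a substantial active population.

The substitution lowers the phenol pKa from about 10 to 7.8, which could disturb proton transfer and favour recombination. However, the neutral radical would also be invisible if it decayed faster than it formed. Neither missing band establishes that the pathway is closed, and the lamp-induced changes show that something long-lived accumulates. That makes this a poor inactive control.

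Strong attenuation is harder to dismiss. Read simply as occupancy, 5 nm against 14 suggests about one-third conversion, which would cost us about threefold. The shift could also reflect altered hydrogen bonding around the flavin in a protein that switches well. The weak FTIR bands could mean poor coupling, but they also scale with occupancy, so we shouldn't count them as independent evidence. Nor do they isolate the small movements that catalysis needs.

Could ionized tyrosine disable much of the enzyme? Free difluorotyrosine would be roughly half ionized near pH 8, but burial and hydrogen bonding should favour the neutral form. Meanwhile, the ATP site is distant and unchanged, so we have little reason to expect activated molecules to bind or turn over substrate much differently.

Let's advance it as an active candidate. Under continuous blue light, I expect kcat/KM comparable to wild type, probably within two- to threefold. I am moderately confident, since none of these spectra measures catalysis. Dim illumination risks exposing a lower switching yield, so we should state the light intensity alongside its measured activity rating.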